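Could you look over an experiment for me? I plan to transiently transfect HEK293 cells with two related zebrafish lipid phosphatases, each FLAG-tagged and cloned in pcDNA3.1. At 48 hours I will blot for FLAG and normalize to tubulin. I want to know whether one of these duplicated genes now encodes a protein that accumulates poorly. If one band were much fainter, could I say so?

You could be blaming the protein for a gap that depends on its construct. A shared vector can hold back one relative far more than another, as pcDNA3.1D does with human G6PC2 versus G6PC1 in rat 832/13 cells.

Clone both phosphatases, tags unchanged, into a second high-expression vector. Transfect all four constructs in parallel at your usual dose and a lower one, then compare loading-normalized band ratios. If the gap narrows at both doses, call it vector-dependent and switch vectors. If it narrows only at the higher dose, suspect an expression ceiling. If it stays, measure mRNA and turnover next.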